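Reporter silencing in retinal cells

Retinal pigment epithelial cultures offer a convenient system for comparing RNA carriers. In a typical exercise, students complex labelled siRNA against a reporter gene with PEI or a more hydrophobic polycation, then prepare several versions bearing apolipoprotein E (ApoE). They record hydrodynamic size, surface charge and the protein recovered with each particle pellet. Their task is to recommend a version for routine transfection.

These readings arise from particles in buffer, before any encounter with cells. A polysorbate 80 undercoat, borrowed from solid nanoparticle practice, can yield normal size and charge and a heavier ApoE band while stopping polyplex uptake altogether. Instead, incubate finished complexes with only ApoE (12.5 µg/mL, one hour, room temperature). Base the recommendation on reporter silencing and trypan-quenched cellular fluorescence. Hydrophobic carriers tend to retain the protein and improve appreciably, while PEI improves little. This pattern is not established across cell types, so always include uncoated complexes for comparison.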